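RNA interference is meant to tell you what one gene does, by silencing it. But express a silencing hairpin in fly neurons, and the energy sensor AMPK can become more active even if the hairpin matches no gene, perhaps because the silencing machinery is engaged. Flies without a hairpin can't reveal that.

Whenever you compare something with nothing, you measure the consequences of its merely being there as well. Let's take that to a membrane.

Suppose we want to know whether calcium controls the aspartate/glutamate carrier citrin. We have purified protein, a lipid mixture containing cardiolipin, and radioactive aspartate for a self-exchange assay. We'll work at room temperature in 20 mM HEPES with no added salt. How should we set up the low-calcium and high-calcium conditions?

If we simply take calcium away, we lose its generic effects together with any signal. Binding to the sensor is our gene silencing, and providing counter-charges for cardiolipin is our busy machinery. We would mistake support for the membrane for control of the protein.

And this is a large error. In such dilute buffer, chelation can wipe out transport, apparently by destabilising the liposomes, and calcium brings it back. So form the membranes with 5 mM EGTA and about 3 mM magnesium chloride. Keep about 1.5 mM magnesium free in both conditions, and vary only calcium. Then repeat with the sensor domain deleted. If that protein responds similarly, you haven't found regulation by the sensor.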